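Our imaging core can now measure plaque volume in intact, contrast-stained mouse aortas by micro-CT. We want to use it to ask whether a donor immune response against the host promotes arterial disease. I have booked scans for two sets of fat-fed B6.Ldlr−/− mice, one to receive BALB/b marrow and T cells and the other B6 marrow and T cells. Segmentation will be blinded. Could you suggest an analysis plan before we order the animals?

Add a marrow-only group for each donor before you order. However accurate the scanner is, your current groups differ both in alloreactivity and in the strain that supplies their macrophages. BALB mice are resistant to atherosclerosis, which probably explains why a BALB/b graft can give smaller lesions despite carrying harmful T cells.

Base your answer on the BALB/b animals. Calculate D = mean plaque volume with T cells − mean plaque volume with marrow alone. Mouse marrow by itself causes little reaction against the host, so D captures the added response with donor genetics held fixed.

Calculate D for B6 too, purely to see whether matched T cells have the same effect. A positive BALB/b value, a B6 value near zero and a clear donor-by-T-cell interaction in a two-way ANOVA would support harm that depends on mismatch.

Keep disease mild and collect plasma for lipoproteins, because scans cannot separate direct arterial attack from a cholesterol effect. The evidence is mixed across laboratories and concerns early lesions, so pilot the comparison and verify your volumes against histology.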